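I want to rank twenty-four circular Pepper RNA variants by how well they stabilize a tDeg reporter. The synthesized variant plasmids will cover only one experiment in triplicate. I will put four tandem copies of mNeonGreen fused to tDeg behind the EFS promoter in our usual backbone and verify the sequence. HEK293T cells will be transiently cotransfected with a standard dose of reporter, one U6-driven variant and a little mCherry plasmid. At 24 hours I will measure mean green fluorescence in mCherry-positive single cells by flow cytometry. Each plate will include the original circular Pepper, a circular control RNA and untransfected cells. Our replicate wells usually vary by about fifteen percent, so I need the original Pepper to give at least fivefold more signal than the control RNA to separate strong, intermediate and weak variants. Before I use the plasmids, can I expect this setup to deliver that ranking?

The fivefold window depends on how dark the cells are with control RNA, as well as how bright Pepper makes them. Sequencing will exclude a lost repeat or a frameshift ahead of the degron. Gating on mCherry removes untransfected cells, and the untransfected wells let me account for autofluorescence. Fifteen percent variation gives a standard error near nine percent in triplicate, which is adequate for three broad classes if the window is there.

What happens to a reporter molecule that has no Pepper bound? It must be recognized through its single degron, and then the proteasome must unfold and destroy four stable fluorescent barrels. Any molecule waiting its turn can fluoresce, since mNeonGreen matures quickly. If the proteasome releases a partly digested chain, the remaining barrels may stay fluorescent with no degron left to remove them. Neither problem would show in the plasmid sequence.

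The expression conditions make that escape more worrying. EFS is compact, but it is a reasonably strong promoter, and transient transfection gives some HEK293T cells very many plasmid copies. If our backbone carries an SV40 origin, their T antigen can amplify it further. Those cells could make reporter faster than they clear it, and they would weigh heavily in the mean. They might also make more than the available Pepper can protect.

If the control retained just a quarter of the fully protected signal, even a perfect variant could give only fourfold. With the original Pepper protecting incompletely, I might see twofold, and intermediate variants would blur into their neighbours. The controls on each plate would reveal this only after I had spent the plasmids.

The system may work at this dose, but I have no measurement of this construct's background, and I cannot count on the ranking yet. I will hold the variants back and run the original Pepper against control RNA across a reporter dilution series, with a single-copy mNeonGreen-tDeg alongside. The variants will go only into a condition that has already given at least fivefold.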